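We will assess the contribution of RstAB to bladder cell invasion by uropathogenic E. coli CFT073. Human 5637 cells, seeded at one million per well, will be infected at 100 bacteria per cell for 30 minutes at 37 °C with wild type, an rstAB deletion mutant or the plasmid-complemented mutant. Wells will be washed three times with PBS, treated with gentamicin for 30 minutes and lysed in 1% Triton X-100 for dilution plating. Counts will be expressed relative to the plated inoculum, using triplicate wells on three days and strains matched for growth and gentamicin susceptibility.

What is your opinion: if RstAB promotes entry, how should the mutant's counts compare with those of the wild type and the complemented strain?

If I imagine this giving a wrong answer despite matched growth, matched gentamicin susceptibility and good complementation, I look first at the host cells. CFT073 makes haemolysin, and damaged cells can detach or admit gentamicin, losing their bacteria from the count. If RstAB altered toxicity, complementation would reverse that too, so the artefact would look convincing.

How much damage would that take? To fake a twofold difference, one strain would have to destroy or permeabilise roughly half the infected cells that the other spared. That is a real worry over several hours, but here infection lasts only 30 minutes, followed by washing and 30 minutes of antibiotic. I think such a large differential loss is unlikely, and a look at the monolayers with a viability dye would confirm that.

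I also wonder whether poorer attachment could lower the counts. It could, but that would still be a contribution to entry, so it affects the mechanism without changing the prediction.

If RstAB promotes entry, I expect the mutant to yield fewer gentamicin-protected colonies, as a fraction of inoculum, than the wild type, with the complemented strain restored to about the wild-type level. The size of the drop can't be predicted from the design.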